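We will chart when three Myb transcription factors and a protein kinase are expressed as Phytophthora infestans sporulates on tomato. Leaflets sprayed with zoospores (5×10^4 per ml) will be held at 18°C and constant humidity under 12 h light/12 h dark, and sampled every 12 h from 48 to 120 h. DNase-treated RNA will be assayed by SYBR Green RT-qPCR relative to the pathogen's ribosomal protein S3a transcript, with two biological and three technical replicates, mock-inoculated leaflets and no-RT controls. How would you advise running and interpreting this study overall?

I'll follow the transcripts from the leaflet onward. They arise in hyphae, sporangiophores and sporangia, and the sporangia detach easily. Rinsing or blotting could remove much of the very material I want, while a cold, wet wait could start zoospore formation and change its RNA. Freezing whole leaflets immediately and grinding thoroughly should keep both effects small.

After extraction, pathogen RNA is diluted by tomato RNA, especially at 48 hours. Normalizing to a pathogen transcript handles the changing biomass, while the mock and no-RT controls cover plant amplification and residual DNA. Early targets may still fall below detection, so I would report them that way rather than calculate fold changes from them.

Then everything is divided by S3a. Could it swing between light and dark and give all four genes a false rhythm? It would need to change severalfold to rival the tenfold or greater induction common among sporulation genes. For an abundant ribosomal protein transcript at constant temperature, I would expect roughly twofold or less. That could colour a small ripple but is unlikely to create the main pattern. A shared error also cancels when I compare targets within one sample, and a second reference on a few cDNAs would settle any small, identical zigzag.

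I would run the study as planned, checking primer efficiencies, harvesting at fixed points just before the light transitions, collecting dark samples under a dim safelight, and scoring sporulation on parallel leaflets. I expect sporulation-associated transcripts to be low early and rise around the appearance of sporangiophores and sporangia, roughly days three to four. I would read the values as expression averaged over the pathogen population, with onset resolved to about 12 hours. Large day-night differences are probably real, although this schedule alone cannot distinguish a light response from a clock.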